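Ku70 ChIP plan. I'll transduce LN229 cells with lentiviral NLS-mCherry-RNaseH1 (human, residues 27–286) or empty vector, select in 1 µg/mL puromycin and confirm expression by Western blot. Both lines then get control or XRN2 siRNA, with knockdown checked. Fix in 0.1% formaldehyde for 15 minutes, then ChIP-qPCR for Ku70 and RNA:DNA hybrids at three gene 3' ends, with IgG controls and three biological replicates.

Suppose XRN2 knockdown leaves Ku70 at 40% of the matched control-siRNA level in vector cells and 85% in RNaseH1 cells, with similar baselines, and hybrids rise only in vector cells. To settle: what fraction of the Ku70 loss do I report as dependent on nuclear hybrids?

The comparison is between the loss caused by XRN2 knockdown when hybrids can accumulate and the loss that remains when they cannot. Each line is normalised to its own control siRNA, and the baselines are similar, so the two losses can be compared directly.

The construct suits the question. Starting at residue 27 removes the mitochondrial targeting sequence while keeping the hybrid-binding and catalytic domains, and the NLS directs the protein to the nucleus. Hybrids rising only in vector cells confirms that it does its job at the sites being measured.

The 0.1% formaldehyde is a light fixation and may lower absolute recovery. However, all four conditions share it, and the result is a ratio within each line. Provided Ku70 enrichment is comfortably above IgG, it gives no reason to alter the calculation.

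In vector cells, the loss is 100 − 40 = 60 percentage points. In RNaseH1 cells, it is 100 − 85 = 15 points. RNaseH1 therefore prevents 45 of the 60 points, and 45/60 = 0.75. The 85% figure is the occupancy remaining, so it should not be quoted as the fraction rescued.

I'll calculate this for each of the three 3' ends in each biological replicate and show the spread, because a ratio of differences from three replicates will be fairly imprecise. The remaining quarter is best described as not rescued by RNaseH1, and a residual loss of 15 points may be hard to distinguish from zero.

I'll report that about 75% of the Ku70 loss at these sites depends on nuclear RNA:DNA hybrids, as defined by its prevention with nuclear RNaseH1.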